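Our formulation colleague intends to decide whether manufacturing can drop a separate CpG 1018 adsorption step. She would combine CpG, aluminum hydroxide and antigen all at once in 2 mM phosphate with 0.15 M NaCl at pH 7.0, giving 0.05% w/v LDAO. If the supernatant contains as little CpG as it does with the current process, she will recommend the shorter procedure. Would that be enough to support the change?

The recommendation depends on equally depleted supernatants meaning equal adsorption, and here they may not. With no aluminum present, 0.05% LDAO still takes CpG 1018 out of this saline, although the liquid shows no precipitate. The shortcut could look equivalent while putting less CpG on the adjuvant.

Evidence on the effect is not uniform across labs, so her plan should begin with the actual process buffer. She should carry replicate aluminum-free CpG samples, with and without LDAO, through the process hold and centrifugation, then compare their absorbance at 260 nm using matched blanks. Lower recovery with detergent, outside the spread of the replicates, means her process comparison is affected.

She should also reduce LDAO, counting every source, to the least that keeps the antigen dissolved, and verify recovery with antigen but no aluminum before comparing processes. Adsorbing CpG in this buffer before adding antigen is a workable procedure, at final concentrations of 0.3 mg/mL CpG and 0.75 mg/mL aluminum adjuvant. Keep the separate step until the shortcut matches it under conditions of full aluminum-free recovery.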